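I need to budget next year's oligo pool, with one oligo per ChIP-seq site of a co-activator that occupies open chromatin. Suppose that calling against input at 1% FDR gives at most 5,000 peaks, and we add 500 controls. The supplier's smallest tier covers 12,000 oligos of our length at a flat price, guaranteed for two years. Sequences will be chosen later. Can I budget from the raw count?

A price rise would be the usual fear, but the guarantee covers our order date. I am, though, letting statistical hits stand in for real ones, and a threshold can't tell me how many would be confirmed. For proteins like this, a quarter or more of peaks can lie outside DNase-sensitive DNA and largely fail validation, for no established reason.

That may well happen to us, but it affects the budget only if a shorter list costs less. Removing peaks can only lower the total, and 5,500 already fits within the cheapest tier. Every possible result gives the same price. I'll use the raw count and request one pool at the smallest tier.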